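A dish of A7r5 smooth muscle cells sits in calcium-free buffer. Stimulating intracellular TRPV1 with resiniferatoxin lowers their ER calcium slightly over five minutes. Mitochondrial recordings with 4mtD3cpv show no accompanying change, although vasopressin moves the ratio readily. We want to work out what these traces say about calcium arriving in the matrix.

Net release equals leak minus SERCA reuptake. When these nearly balance, free matrix calcium, C, moves only slightly above about 0.1 µM.

A sensor reports its occupancy, θ = Cⁿ/(Kdⁿ + Cⁿ), where Kd is its dissociation constant and n its Hill coefficient. For illustration, let n = 1 and let C climb from 0.10 to 0.15 µM. With 4mtD3cpv (Kd about 0.6 µM), θ goes from 0.14 to 0.20. With mito-R-GECO1 (reported Kd about 0.14 µM), it goes from 0.42 to 0.52, nearly twice the step.

Signal scales with that step and with dynamic range, which also favors R-GECO1. The FRET response can therefore sink into noise while a large hormone-evoked transient remains obvious.

It follows that we should use mito-R-GECO1, comparing background-corrected (F − F₀)/F₀ with vehicle, where F₀ is baseline brightness. Generating enough leak may take 10 µM resiniferatoxin. The argument covers only the first minutes, since matrix calcium can be below rest by 30 minutes. Published constants vary, so test the prediction with both probes and a pH control.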